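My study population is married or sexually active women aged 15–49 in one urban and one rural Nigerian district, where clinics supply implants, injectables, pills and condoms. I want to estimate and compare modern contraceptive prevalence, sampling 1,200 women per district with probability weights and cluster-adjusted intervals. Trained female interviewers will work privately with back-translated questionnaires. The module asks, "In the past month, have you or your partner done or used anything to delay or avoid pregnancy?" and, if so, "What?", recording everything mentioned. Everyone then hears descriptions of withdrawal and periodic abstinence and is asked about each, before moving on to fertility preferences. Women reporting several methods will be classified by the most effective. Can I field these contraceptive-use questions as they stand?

If modern contraceptive use really is lower in one district, fewer women there will name a modern method. The same result would appear if women there used these methods just as often but were less likely to mention them, so the issue is whether your questions can distinguish the two.

Private interviews with trained women reduce the pressure to conceal use, and back-translation guards against differences in wording. Your weights and intervals address the sampling. Recording every method and taking the most effective also prevents a woman who reports both condoms and withdrawal from being counted as a traditional user. All of this, though, depends on the modern method being mentioned.

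Consider a woman whose implant was inserted last year, or whose last injection was ten weeks ago. Asked whether she has "done or used anything" in the past month, she may sincerely say no, because she took no action during that time. The word "used" will catch many such women, but it leaves them to decide whether continuing protection counts. A sterilised woman could answer the same way, and someone using condoms mainly against infection might omit them too.

Would anything later recover these women? The follow-up prompts should catch overlooked withdrawal and periodic abstinence, but neither is a modern method, and you then move on to fertility preferences. A missed implant user would remain a non-user, or become a traditional user if she also reported withdrawal. Nothing in her answers would flag the mistake.

This could matter because your clinics supply both implants and injectables. For illustration, if true prevalence were 25%, with three-fifths of users relying on those methods, missing a fifth of that group would lower the estimate to 22%. Some studies find substantially more modern use when each method is named, while others do not. Your actual loss is unknown, and you cannot assume it cancels between districts, since their method mixes may differ. It could create or conceal an urban–rural gap.

I would therefore make one change before fielding. Keep the opening question, but extend the prompts so that every woman, whatever her first answer, is asked about each modern method by name and description. Ask explicitly whether she has an implant or IUD in place, when she last had a contraceptive injection, and whether she or her partner is sterilised, then classify her from the combined answers.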